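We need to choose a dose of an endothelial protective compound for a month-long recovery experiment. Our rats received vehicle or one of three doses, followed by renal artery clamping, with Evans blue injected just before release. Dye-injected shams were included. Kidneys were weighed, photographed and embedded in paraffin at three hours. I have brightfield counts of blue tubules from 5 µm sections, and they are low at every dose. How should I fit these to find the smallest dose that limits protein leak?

Replace those counts before fitting anything. Thin paraffin sections can show blue blood yet no visible leaked dye, even from a dark blue kidney. An ineffective dose could therefore look fully protective.

Recut the blocks and stain for albumin. After retrieval and peroxidase quenching, use rabbit monoclonal anti-albumin (1:1000 in 10% goat serum, overnight, 4 °C), peroxidase secondary (1:400, 50 minutes), diaminobenzidine (five minutes) and hematoxylin (one minute). Shams should stain lightly, in vessels and small droplets only. Include injured sections without primary and with chromogen alone to reveal heme-driven color.

Working blind, score the percentage of tubules with luminal or diffuse cytoplasmic albumin in each zone, excluding vessels and reabsorption droplets. Fit those percentages against dose, treating the rat as the unit, and choose the lowest dose giving a worthwhile reduction from vehicle.

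Confirm that its kidneys are also less blue and less swollen. Check adjacent unstained sections for blue capillary blood, since failed reflow could mimic protection. Evidence on the dye's invisibility is sparse, and these paired slides let you verify it.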